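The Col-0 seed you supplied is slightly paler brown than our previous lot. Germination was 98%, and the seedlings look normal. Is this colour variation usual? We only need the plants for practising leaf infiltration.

Yes, slight colour differences between Col-0 lots are normal. The shade of the seed coat varies with the conditions under which the parent plants grew and ripened, and it tends to darken in storage, so a fresher lot often looks paler. With 98% germination and normal seedlings, you can go ahead and sow as usual.

For infiltration practice, grow the plants for four to five weeks at about 22°C with 8 to 10 hours of light, which delays bolting and gives broader leaves. Water them and cover with a clear lid an hour or two beforehand to open the stomata, then press a needleless 1 mL syringe gently against the underside of the leaf, avoiding the midrib.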